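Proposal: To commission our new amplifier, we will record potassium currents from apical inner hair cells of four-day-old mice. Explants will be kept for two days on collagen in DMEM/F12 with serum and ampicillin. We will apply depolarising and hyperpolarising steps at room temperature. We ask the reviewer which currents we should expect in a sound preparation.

Review: Keeping cells in artificial medium raises the question of whether they will lose mature traits that depend on their native input. Post-hearing gerbil inner hair cells do. They stay recordable for eight days, but millimolar calcium curtails their resting transducer current, so fast BK goes by about day 5 and the inward rectifier I_K1 returns. Calcium near 40 µM helps them keep BK.

Such a reversal requires a mature state to start from. These cells will be the equivalent of six days old, whereas mice acquire fast BK at about twelve days, around hearing onset. There is none to lose. Use the medium as proposed, and expect a slow delayed rectifier on depolarisation, I_K1 on hyperpolarisation and no fast BK, which is the normal pattern for their age.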